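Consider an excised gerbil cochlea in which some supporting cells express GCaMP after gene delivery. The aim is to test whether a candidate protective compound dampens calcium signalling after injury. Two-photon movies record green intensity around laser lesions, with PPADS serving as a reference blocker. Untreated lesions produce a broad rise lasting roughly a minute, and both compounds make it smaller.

Measure identically lesioned cochleas without GCaMP under each treatment. The reason follows from what the detector collects.

After background subtraction, write intensity approximately as F = T(G + A), where G is indicator fluorescence, A is native fluorescence and T describes the tissue's optical efficiency. For small changes with A constant,

ΔF ≈ TΔG + (G + A)ΔT.

Only the first term reports calcium. Injury releases ATP, which raises calcium but is also thought to change T by shrinking supporting cells. Both contributions can last about a minute and fall with PPADS, so neither duration nor blockade separates them.

Setting G to zero leaves ΔF ≈ AΔT, which exposes brightening unrelated to the indicator. Obtain this from several animals, matching age, turn, depth, power, gain and lesion size. Compare ΔF from a 30-second baseline, since small denominators inflate ratios.

Because the control lacks GΔT, it is no exact correction. Require responses that follow expressing cells, with amplitudes and drug reductions clearly beyond the control's. The mechanism is inferred from limited mouse evidence, so these recordings must establish its importance in gerbils.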